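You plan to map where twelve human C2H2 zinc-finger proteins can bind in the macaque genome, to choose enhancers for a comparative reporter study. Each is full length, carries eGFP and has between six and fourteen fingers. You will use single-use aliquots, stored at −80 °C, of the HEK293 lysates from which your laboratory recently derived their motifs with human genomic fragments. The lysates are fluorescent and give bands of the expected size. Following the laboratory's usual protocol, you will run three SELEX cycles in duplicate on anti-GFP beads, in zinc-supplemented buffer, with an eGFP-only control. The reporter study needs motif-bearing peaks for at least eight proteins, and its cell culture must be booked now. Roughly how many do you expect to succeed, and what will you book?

Start with what these lysates have already done. They yielded motifs for these same proteins, with genomic fragments, in your laboratory. That tells us much more than fluorescence or band size, since eGFP can glow while attached to misfolded fingers. You are also drawing from a set selected for success, so the failure rate for untested zinc-finger proteins is the wrong starting point.

Now consider what has happened since. Freezing and thawing can aggregate proteins and let cysteines oxidise, but single-use aliquots at −80 °C see only one thaw. Added zinc can precipitate protein in excess, but this buffer has already supported binding. The beads could crowd a finger array or retain sticky DNA, yet they held active protein before, and the eGFP control should reveal fragments that they enrich by themselves.

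The lysate brings more than your protein. It contains human DNA, which is similar enough to macaque DNA to map to that genome. However, that DNA has no library adapters, so it should not amplify between cycles. It may compete for binding, as may endogenous proteins, but both were present in the successful runs.

That leaves the library as the real change. Macaque and human DNA are roughly 93% identical where they align, so many individual sites will differ, but a genome of three billion bases should still offer plenty of matches. A long array that prefers an ape-specific repeat could lose its best targets, and this is the most plausible biological reason for a failure. Even then, such proteins often use only some of their fingers and can enrich weaker matches. Amplification will favour some fragments over others, but it did so over the same three cycles with human DNA.

I expect about eleven of the twelve to give motif-bearing peaks, and I would put the chance of reaching eight at around 95%. Book the cell culture for the full reporter study now. My one precaution would be to confirm the size range and complexity of the macaque library before thawing anything, because a poor library is the likeliest way for all twelve to fail together.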